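A measurement that tops out early can conceal a large loss.

Virologists meet this when particles carry a light-producing reporter into cells. If those cells have extra copying enzymes, a reduced delivery can shine nearly as brightly as a full one, probably because competition for the enzymes eases.

Bacteriologists meet it when a Lyme disease mutant that colonises ordinary mice poorly keeps up with its parent in immunodeficient ones. Both probably approach a population limit, and a smaller inoculum exposes the weakness. Each generous test flatters a poor performer.

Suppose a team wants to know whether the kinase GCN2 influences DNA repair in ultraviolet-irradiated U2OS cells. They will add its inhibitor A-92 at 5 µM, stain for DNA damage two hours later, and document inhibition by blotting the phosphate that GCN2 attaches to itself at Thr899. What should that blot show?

Here too, an undemanding output may stand in for the whole activity. Like the glow or the bacterial count, the band could look normal, perhaps because a barely working enzyme can still modify itself. The team might then add more drug and attribute its side effects to GCN2.

They should be prepared for a strong band even when A-92 has stopped GCN2 phosphorylating its target, eIF2α. Reports conflict, so they need their own titration: vehicle and twofold steps from 1.25 to 20 µM, with and without irradiation, measuring Ser51-phosphorylated against total eIF2α. The right dose is the smallest that prevents the ultraviolet-induced rise without causing one by itself.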